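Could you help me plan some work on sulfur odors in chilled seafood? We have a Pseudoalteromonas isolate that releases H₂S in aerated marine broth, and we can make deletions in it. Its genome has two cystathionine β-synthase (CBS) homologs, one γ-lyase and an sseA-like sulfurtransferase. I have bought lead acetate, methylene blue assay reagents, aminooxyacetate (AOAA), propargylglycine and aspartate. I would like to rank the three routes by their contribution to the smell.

Before ranking them, allow for one of your three routes running the other way. You will measure production minus consumption, so treating every inhibitor response as lost production could mislead you.

1. Look up the reactions assigned to your CBS homologs. They may well be CysK and CysM, cysteine synthases that consume sulfide together with O-acetylserine. If so, list them as sinks, and list the γ-lyase and SseA as likely sources.

2. Write down what each drug could hit on both lists. AOAA attacks pyridoxal phosphate, which cysteine synthases need. With a source still running, expect AOAA to increase H₂S. This is the prediction that matters most, and neither a nutritious broth nor a small dose is grounds for dropping it. A true sulfide-producing CBS could give a decrease instead.

3. Grow untreated cultures beside separate cultures containing 50 μM AOAA, 7.5 mM propargylglycine for the γ-lyase, or 3 mM aspartate for the sulfurtransferase route.

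4. Suspend 2% lead acetate strips over them for about 20 hours and normalize to cell density. Shorten the exposure for all flasks if the controls turn black, or you will miss any rise. Quantify by methylene blue and titrate whatever is active. High AOAA doses may inhibit the γ-lyase as well.

5. Delete and complement the candidates, including cysK. If both AOAA and the cysK deletion increase release, you have evidence of a sink. AOAA should then have little further effect in that mutant.

6. Retest weak candidates with 10 mM cysteine in a strain lacking the main producer, whose output can mask them.

Rank only the sources, and report the sink separately. I am extrapolating from Shewanella oneidensis, where AOAA's action on CysK is inferred, so measure the direction and size in your isolate. For vacuum-packed products, test anaerobic sulfite and thiosulfate respiration separately, because it uses other enzymes.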